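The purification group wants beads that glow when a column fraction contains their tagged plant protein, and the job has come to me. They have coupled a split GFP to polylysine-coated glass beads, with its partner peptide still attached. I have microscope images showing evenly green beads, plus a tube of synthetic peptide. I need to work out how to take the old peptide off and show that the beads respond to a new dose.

I should compare local surface charges first. Polylysine is strongly positive, and the empty GFP pocket is ringed by negative residues. In positively charged Ubx fibers, that pairing appears to block the site during neutralization. A plain acid rinse could therefore give me dark beads that never relight.

The remedy for Ubx is 1.0–1.25 M NaCl through both stripping and refolding. At 0.5 M the screening is too weak, and at 1.5 M background stays high, possibly from trapped peptide. Those values may not transfer to beads, so I need my own series.

I will set up 0.5, 0.75, 1.0, 1.25 and 1.5 M NaCl. Each portion gets 100 mM glycine-HCl, pH 2.0, followed by three washes in 100 mM sodium phosphate, pH 8.0, all at its assigned salt level. I will then split each portion for overnight incubation with or without 120 µM peptide, normalize to untreated beads and take the best ratio. Two dark halves suggest more salt, and two bright halves suggest less salt or less sensor.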